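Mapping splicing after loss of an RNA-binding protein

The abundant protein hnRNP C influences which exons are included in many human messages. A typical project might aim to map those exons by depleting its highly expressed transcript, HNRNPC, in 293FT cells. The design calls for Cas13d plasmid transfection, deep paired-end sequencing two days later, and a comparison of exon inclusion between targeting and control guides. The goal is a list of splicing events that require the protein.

Choose hfCas13d as the default for this experiment. Under these conditions, DjCas13d typically alters the expression of hundreds of genes when its target is abundant. Should those include splicing regulators, their effects could be wrongly assigned to hnRNP C. The same spacer with hfCas13d produces far fewer expression changes and broadly equivalent knockdown. An undamaged rRNA profile cannot rule out the disturbance, and a little extra depletion does not compensate for it.

The comparison has not come out alike in all laboratories, so a local pilot comes before deep sequencing. Prepare at least three replicates of each enzyme with the HNRNPC spacer and with a non-targeting spacer, keeping each enzyme's native direct repeat. Supply untargeted mCherry as its own gene. At 48 hours, assess depletion by qPCR and reporter loss relative to the matching control.

Adequate depletion with no greater reporter loss keeps hfCas13d in place. Any other outcome calls for RNA-seq of both enzymes, since unchanged fluorescence does not demonstrate specificity. Map splicing with the enzyme selected, and confirm the principal exons by RT-PCR after siRNA depletion.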